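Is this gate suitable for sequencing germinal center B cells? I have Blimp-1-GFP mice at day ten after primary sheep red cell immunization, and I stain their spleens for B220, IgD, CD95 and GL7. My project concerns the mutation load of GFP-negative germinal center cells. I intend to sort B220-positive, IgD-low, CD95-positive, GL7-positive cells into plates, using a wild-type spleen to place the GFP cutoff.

Yes, use that gate and take the cells below your GFP cutoff.

Requiring GL7 causes trouble when you want the mutated cells that express Blimp-1. Those appear to lose GL7 on their way to becoming plasma cells. For that purpose, you would plot GL7 against GFP and also collect the GL7-low bright cells, while rejecting the GL7-negative dim cells, which are mostly germline.

Your target, however, is GFP-negative. The cells that slip out of the gate as Blimp-1 rises are ones you would exclude anyway, so adding them would not help answer your question. The standard markers identify the population you want.

Set the cutoff on the germinal center cells in your wild-type spleen, and sort a few follicular B cells as well to measure PCR and sequencing error. Keep in-frame sequences without premature stops, and assess only bases with quality scores of at least 30. For each cell, divide the germline mismatches by the bases assessed and multiply by 100, then compare the result with the follicular background.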